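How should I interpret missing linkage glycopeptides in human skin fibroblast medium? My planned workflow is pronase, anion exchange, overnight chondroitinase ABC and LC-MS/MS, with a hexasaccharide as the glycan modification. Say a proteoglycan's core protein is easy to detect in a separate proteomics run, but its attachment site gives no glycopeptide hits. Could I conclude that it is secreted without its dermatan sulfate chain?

No, because a site carrying a longer remnant would also give no hits. Nucleic acids accompany glycosaminoglycans through anion exchange and can inhibit the lyase. In rat insulinoma cell preparations, octasaccharides can predominate despite overnight digestion. Your fibroblast material may or may not behave that way, so check.

Search for six to fourteen sugars, allowing for sulfate and sialic acid. Manually verify matches within 15 ppm and compare summed intensities by length. A confirmed longer remnant at your site shows that it carried a chain.

Since you have yet to prepare the samples, take the precaution now. Before the lyase, incubate 20 µg of glycosaminoglycan with 20 mU benzonase (50 mM Tris-HCl, pH 8.0, 1 mM CaCl2, 2 mM MgCl2) for 2 hours at 37 °C. Heat-inactivate, clarify at 500 × g for 2 minutes, and rinse the supernatant three times with water on a 10 kDa filter (5000 × g, 5 minutes each). Try a lower cutoff if short chains matter.

Until you have cleaned the sample and searched broadly, report the site as undetermined.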